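Phage display is used to fish rare sugar-binding proteins out of a vast mixture, through repeated rounds of capture and regrowth. Each round may enrich them only modestly, possibly because they bind weakly and their phages multiply slowly. After the customary three rounds, sampling can find nothing, although eight might succeed.

The general point is that a stopping rule inherited from easy cases can end a search before real positives become detectable.

Exercise.

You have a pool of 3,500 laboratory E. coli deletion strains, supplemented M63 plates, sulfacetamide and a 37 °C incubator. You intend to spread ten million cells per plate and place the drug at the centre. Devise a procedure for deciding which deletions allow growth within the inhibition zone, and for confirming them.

Solution. The procedure needs a stopping point, and the tempting one is set by cells that face no obstacle. Candidates advancing more slowly would be rejected merely for being unfinished.

Here the lawn matures where drug is scarce, while resistant cells inside the zone remain partly suppressed. Like the scarce phages, they are present but undetectable, so stopping with the lawn yields false negatives. The remedy differs, though. Phages need additional rounds, whereas these cells need uninterrupted time on the same plate.

The duration has to be known rather than deduced: sulfonamides require about a week, against 48 hours for other classes. Leave an empty two-day zone unscored, and pick colonies on day seven, comparing with equally old parent-only plates. Accept genes found in at least two colonies. Then mix each candidate 1:500 with its parent and repeat the seven-day assay. Recovering it in three or four of four zone colonies is strong confirmation.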